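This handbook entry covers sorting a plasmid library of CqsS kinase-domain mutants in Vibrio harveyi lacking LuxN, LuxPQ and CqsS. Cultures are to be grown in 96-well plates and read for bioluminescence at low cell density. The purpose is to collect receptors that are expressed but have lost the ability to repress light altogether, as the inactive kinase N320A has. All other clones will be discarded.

Use the light reporter as the screen, and keep the clones that are as bright as the inactive control. The reporter misleads when normal repression is taken to mean a normal kinase, because weakened variants such as H324A can repress fully from a plasmid. This screen seeks only complete failures and draws no conclusion about dark clones. Variants without detectable autophosphorylation, including N320A, E191A and N316A, do leave cells bright, so the readout fits the purpose.

1. Put wild-type CqsS, N320A, empty vector and uninoculated medium on every plate. Wild type defines repression, the next two define its absence, and the medium gives the background.

2. Dilute overnight cultures heavily into fresh selective medium and grow them until wild type has gone dark. Light carried over from dense cultures would otherwise make working receptors look inactive.

3. Read light and optical density while the cultures are still dilute. Subtract the background from each and divide light by density, so that differences in growth are not mistaken for differences in repression.

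4. Accept a plate only if wild type and N320A are clearly separated. Pick the clones that fall within the range of the N320A wells.

5. Move each candidate plasmid into fresh reporter cells and repeat the reading. This confirms that the brightness travels with the plasmid.

6. Check for full-length receptor by western blot of the membrane fraction. This is the essential follow-up, because a missing receptor gives the same bright signal as a dead one.

7. Sequence the confirmed clones to identify the substitutions and exclude those with unwanted extra changes.

There is no need to purify or radiolabel the dark clones, since any weakened kinases among them fall outside the collection you want. Discard them, and bank the clones that are both reproducibly bright and properly expressed.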